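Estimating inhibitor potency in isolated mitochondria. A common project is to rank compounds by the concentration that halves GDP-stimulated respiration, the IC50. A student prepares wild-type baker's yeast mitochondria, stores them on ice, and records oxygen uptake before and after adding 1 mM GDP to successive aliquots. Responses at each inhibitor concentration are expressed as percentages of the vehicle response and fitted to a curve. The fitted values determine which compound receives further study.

Every point on the curve depends on the vehicle response, so that reference must be stable. GDP stimulates respiration because nucleoside diphosphate kinase uses it and ATP to generate ADP. Stimulation can be about 2.3-fold in a preparation's first trace, yet only about 1.25-fold for hours afterward. The first increment is thus around five times the others. If it is one of three controls, an inactive dose appears to leave little more than 40% activity, and the fitted potency is misleading. Shuffling doses only moves the error.

1. Prepare medium with 2 mM magnesium and 10 mM phosphate, free of phosphorylation inhibitors. Add 2 mM ATP before 5 mM succinate to steady the baseline.
2. Record an untreated GDP trace, designated beforehand for separate reporting. Note the time since isolation for every run.
3. Beginning 15–30 minutes later, repeat vehicle traces until two consecutive increments agree within normal repeatability. An increment is the rate after GDP minus that trace's baseline.
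4. Interleave doses and vehicle in balanced order. Set replication from the plateau's scatter, allowing for a signal of only about 50 nmol O/min/mg.
5. Close the series with vehicle to confirm that the plateau held.
6. If responses seem weak, add 1 mM ADP after GDP in a vehicle trace. On the plateau, expect about twice the baseline rate. Confirm that oligomycin or carboxyatractyloside abolishes GDP stimulation only at the very end, since carryover could imitate the drop.
7. Calculate percent activity as 100 × treated increment ÷ mean interleaved vehicle increment, and fit these values.

The resulting IC50 describes the plateau response. Potency against the large initial response requires one first trace per preparation, at matched times after isolation.

The evidence is limited to one laboratory and one wild-type strain at 1 mM GDP, and the cause is unproven. Elapsed time has not been distinguished from run order, so demonstrate the plateau in each preparation.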